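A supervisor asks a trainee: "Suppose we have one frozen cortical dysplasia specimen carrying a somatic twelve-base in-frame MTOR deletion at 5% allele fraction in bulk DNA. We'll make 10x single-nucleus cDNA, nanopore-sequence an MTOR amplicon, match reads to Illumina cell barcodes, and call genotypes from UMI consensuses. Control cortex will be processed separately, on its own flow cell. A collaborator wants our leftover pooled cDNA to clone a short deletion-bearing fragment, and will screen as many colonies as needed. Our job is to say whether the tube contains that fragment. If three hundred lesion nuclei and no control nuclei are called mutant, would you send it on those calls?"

We are being asked whether deletion-bearing molecules are in the tube, so let's consider what could produce three hundred mutant calls if there were none.

We can start with sequencing error. Nanopore reads are prone to small indels, especially in homopolymers, but here we have a specific twelve-base deletion recurring in UMI consensuses across hundreds of barcodes. A systematic basecalling or PCR artefact should also appear in the control, which has the same underlying sequence. The separate flow cell makes that comparison slightly less exact, but run variation is a poor explanation for precisely the deletion already found independently in bulk DNA. At 5% allele fraction, about a tenth of the cells should be heterozygous carriers, so we expect mutant transcripts.

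Next we have ambient RNA, PCR chimeras and barcode misassignment. These could attach a real mutant sequence to the wrong nucleus, and a separately processed control would tell us nothing about how often that happens. We would care a great deal if we were identifying which cell types carry the mutation. However, each of those processes needs a deletion-bearing molecule to start from. Even if many of the three hundred nuclei are mislabelled, the sequence is there. Outside contamination would require a source of this exact deletion, and nothing described offers one besides the specimen.

Could we have used up the mutant molecules in the aliquot we sequenced? The pooled 10x cDNA is amplified before it is divided, so each captured transcript is generally represented by many copies, and losing them all from the remainder is implausible. MTOR is long and nuclear cDNA is often partial, but our amplicon came from this pool and spans the deletion, and the collaborator needs only a short fragment. Wild-type clones will probably dominate, which their willingness to keep screening takes care of.

The risk that the tube lacks the fragment is negligible, and we would send it on those calls.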